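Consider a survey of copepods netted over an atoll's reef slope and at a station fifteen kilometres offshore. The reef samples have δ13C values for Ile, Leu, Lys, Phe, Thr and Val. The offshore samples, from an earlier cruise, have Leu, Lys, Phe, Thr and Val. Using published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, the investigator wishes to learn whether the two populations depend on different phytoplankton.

Trimming these datasets to their common amino acids discards isoleucine, which keeps diatoms apart from prasinophytes. Losing lysine would leave all four groups distinguishable. Losing isoleucine can erase the very contrast being sought, because reef zooplankton may resemble diatoms and offshore zooplankton prasinophytes.

The best remedy is to obtain offshore Ile values. Meanwhile, test the cultures, since the overlap is known from only one library. Subtract each culture's six-amino-acid mean from its values, drop one redundant column, and fit a linear discriminant model. Repeat from the raw values with the five shared amino acids. Compare the leave-one-out confusion matrices, looking particularly at errors between diatoms and prasinophytes, which total accuracy can conceal.

If the pair merges and Ile is unavailable, pooling them is honest but sacrifices the contrast. Instead, centre all copepods over the shared five and compare each amino acid between sites. Reef animals may have higher Phe and lower Thr and Lys. If Ile is recovered, centre over all six, classify, and check distances from the clusters, treating labels as resemblance only.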